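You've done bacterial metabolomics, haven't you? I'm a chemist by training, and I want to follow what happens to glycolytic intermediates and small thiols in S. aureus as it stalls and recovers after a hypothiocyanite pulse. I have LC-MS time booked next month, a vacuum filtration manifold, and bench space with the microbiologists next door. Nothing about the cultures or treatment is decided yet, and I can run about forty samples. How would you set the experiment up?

I haven't worked at a bench, but I'd split four independent cultures into treated and mock flasks. Sample before splitting, then both arms at roughly 2, 15, 45 and 90 minutes. That makes 36, leaving four for blanks and pooled QCs.

Start in LB at an OD600 near 0.4. RPMI is cleaner and low in thiols, but the same doses may not stall cells in it, so test your strain before choosing it. Pilot 100 to 250 µM HOSCN for a 30-minute stall without killing, going higher if needed, and adjust the timings accordingly.

Filter about 5 mL within seconds, rinse off the LB briefly with isotonic saline and plunge into cold 40:40:20 acetonitrile, methanol and water with labelled standards, then bead-beat. Include N-ethylmaleimide to trap thiols, checking derivatisation beforehand. Run HILIC and normalise to OD.

Target bacillithiol, cysteine and coenzyme A, since S. aureus doesn't make glutathione.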